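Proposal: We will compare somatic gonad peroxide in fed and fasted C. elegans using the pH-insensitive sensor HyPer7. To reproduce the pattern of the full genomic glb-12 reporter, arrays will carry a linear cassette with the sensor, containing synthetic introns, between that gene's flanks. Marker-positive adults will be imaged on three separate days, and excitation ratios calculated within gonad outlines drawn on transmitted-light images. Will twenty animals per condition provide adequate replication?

Review: Many readers will worry that fasting shifts intracellular pH, but your choice of sensor answers that.

My concern is that the evidence for targeting comes from a complete gene, whereas the construct keeps only what lies outside its coding region. Tissue specificity can depend on sequences scattered through a gene. Where those are dropped, carrying a transgene no longer implies expressing it in the right place, and a larger sample merely measures background more precisely.

Here the dropped sequences are the four native introns. Since you select by marker and draw outlines from anatomy, the analysis will return ratios even from gonads containing no sensor. You could conclude that fasting does nothing, or mistake a change in autofluorescence for peroxide.

The glb-12 flanks are known to need native introns for somatic gonad expression. Synthetic introns raise general expression without filling that need. Co-injected intron fragments do fill it, presumably by placing enhancers near the promoter in the array, although the mechanism is unproven and the yield of expressing animals is unquantified.

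Please keep the cassette at 50 ng/µL and add three short, purified genomic PCR products, at 2–6 ng/µL each, covering intron 1, introns 2 and 3, and intron 4. Image at least ten animals from several lines, with the genomic reporter and lines lacking fragments for comparison. Use the variation in those pilot ratios to decide whether twenty is enough, and count toward that number only animals with clear sensor fluorescence in the somatic gonad.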